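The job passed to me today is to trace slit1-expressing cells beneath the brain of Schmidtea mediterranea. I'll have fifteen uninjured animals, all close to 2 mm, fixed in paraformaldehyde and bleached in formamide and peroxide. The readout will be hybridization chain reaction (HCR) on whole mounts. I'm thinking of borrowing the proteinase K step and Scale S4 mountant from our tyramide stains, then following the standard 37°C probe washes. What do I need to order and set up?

I can't simply borrow those steps. Scale S4 suits our tyramide work, but it wipes out HCR signal in these planarians. I'll make up 80% glycerol.

The heated washes need to go too. For slit1 in small, bleached S. mediterranea, removing probes at 23°C yields about three times the signal obtained at 37°C. I don't have an established explanation, but I can use the gain without one.

Because my cells are buried, I also need DEEP-Clear S1. Although it is a depigmentation solution, it makes labeling in already bleached worms markedly stronger and more consistent through the body. It might let reagents in, or it might partly work through transparency. Adding protease to it gains nothing.

So I'll incubate in S1 for 30 minutes at 37°C and rinse in 5× saline-sodium citrate with 0.1% Triton X-100. After half an hour of prehybridization, I'll apply 10 nM probes for two hours, both at 37°C. Four 30-minute washes at 23°C will precede overnight amplification at room temperature with each hairpin at 60 nM. Then I'll wash, post-fix, quench, wash again and mount in the glycerol.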